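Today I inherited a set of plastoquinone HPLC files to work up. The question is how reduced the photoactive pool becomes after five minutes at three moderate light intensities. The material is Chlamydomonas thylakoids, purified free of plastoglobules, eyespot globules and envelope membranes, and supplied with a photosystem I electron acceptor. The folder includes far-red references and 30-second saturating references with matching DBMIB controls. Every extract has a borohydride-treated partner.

My first question is whether a 30-second reference can serve for a five-minute treatment. In intact Chlamydomonas, longer illumination can reduce more plastoquinone than the brief reference, probably because the photoactive pool exchanges with stores. With whole cells, I would have to treat the normalized number as an open-ended index.

These membranes were separated from the storage compartments before illumination, though. There is no outside reservoir to draw on during those five minutes, so I can use the ordinary fixed-pool calculation.

I will divide each untreated plastoquinol peak by its borohydride partner to get F. The far-red samples supply F_ox, and the saturating samples supply F_red, with the DBMIB agreement supporting saturation. Percent reduction of the photoactive pool is then 100 × (F − F_ox)/(F_red − F_ox).

I need to use this preparation's own references, since whole-cell fractions would include material that has been removed. I will propagate their errors, list the fractions and light conditions, and compare the three intensities on the usual scale.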